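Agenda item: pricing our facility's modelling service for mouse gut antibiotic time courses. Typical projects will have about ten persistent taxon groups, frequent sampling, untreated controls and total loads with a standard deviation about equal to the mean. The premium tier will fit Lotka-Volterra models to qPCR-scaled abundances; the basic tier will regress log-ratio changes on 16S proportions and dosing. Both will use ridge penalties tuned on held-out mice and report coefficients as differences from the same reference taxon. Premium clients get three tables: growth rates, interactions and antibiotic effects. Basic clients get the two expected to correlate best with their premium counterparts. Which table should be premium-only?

Subtracting the reference taxon's Lotka-Volterra equation gives a log-ratio rate with three parts: a growth difference, interaction differences multiplied by total load and proportions, and an antibiotic difference multiplied by dose. The basic regression has the same form with load treated as constant. Since load varies by about its own mean, interactions look like the obvious casualty.

Yet replacing load by its mean merely rescales the interaction table, which leaves correlation unchanged. Fluctuations add noise, and bias where load tracks composition, but much of the pattern can survive. Antibiotic coefficients risk absorbing some treatment-driven load collapse, although frequent sampling and untreated controls give them a strong, directly observed contrast.

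Growth rates face a more fundamental problem. Proportions sum to one, so adding any constant to a taxon's growth coefficient and subtracting it from every interaction in that row leaves all predictions unchanged. The ridge penalty chooses the split, and held-out mice cannot distinguish between equivalent splits. Untreated controls obey the same constraint. The premium model escapes this ambiguity because varying total load separates intrinsic growth from density dependence.

The ambiguity harms the two tables unequally. With an unpenalized intercept, ridge centres each interaction row on zero and transfers its mean into the growth term. With ten groups, the row loses only one of its ten dimensions and keeps all its internal contrasts. The single growth coefficient takes the entire shift. Moreover, persistent taxa have long-run log-ratio changes near zero, so their growth differences are roughly balanced by their abundance-weighted interactions. The transferred mean therefore tends to cancel the very growth difference being estimated. In an even community near equilibrium, the basic intercepts could all be near zero despite widely differing true growth rates. Uneven abundances weaken this cancellation, and penalizing the intercept changes the split, but neither makes growth identifiable.

The ranking could vary in projects where load and composition are tightly coupled, but interactions and antibiotic effects are the better prospects for the basic tier. Growth rates should be premium-only.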